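To measure how well two people coordinate, psychologists ask them to press buttons simultaneously after a cue, and count near coincidences as wins. But people reacting as fast as possible have naturally similar response times. Two players who ignore each other and simply race can therefore look like an excellent team.

The general difficulty is that a score with two sources gets credited to only one. Groups that differ in the forgotten source then seem to differ in the interesting one.

Exercise

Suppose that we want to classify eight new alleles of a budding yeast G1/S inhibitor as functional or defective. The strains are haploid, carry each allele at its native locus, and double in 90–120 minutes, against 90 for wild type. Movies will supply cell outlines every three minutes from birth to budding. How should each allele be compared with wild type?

Solution

Volume added before budding is an inviting measure, since a defective inhibitor should let cells leave G1 early. Yet gain, like winning, also depends on speed: log volume gain equals specific growth rate multiplied by G1 duration. With timing unchanged, a strain doubling in 120 minutes scores about a quarter below wild type, and its working allele would be called defective.

One might expect slow cells to compensate by waiting. As a matter of observation, wild-type daughters of equal birth size spend about equally long in G1 at doubling times of 86–124 minutes. Assuming that mutants behave likewise, score the alleles in minutes.

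Follow at least 100 daughters per strain. Divide the overlap between the central 80% of mutant and wild-type birth sizes into ten equal-width bins. Subtract the wild-type median duration from the mutant median in each, and average. Treat an allele as probably defective when its shortening exceeds the variation among wild-type replicates.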